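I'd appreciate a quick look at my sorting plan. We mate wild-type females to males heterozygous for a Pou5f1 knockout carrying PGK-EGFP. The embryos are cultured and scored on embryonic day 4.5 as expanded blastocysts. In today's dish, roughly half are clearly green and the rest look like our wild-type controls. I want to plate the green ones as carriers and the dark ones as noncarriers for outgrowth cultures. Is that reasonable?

Yes, sort them by colour as planned. Dark embryos can be misleading when a PGK knock-in is scored before its host gene is strongly transcribed, because reporter onset can follow the locus. You are scoring on day 4.5, and Pou5f1 turns on strongly around the 8-cell stage, about two days earlier. That concern does not apply to your dish.

The ordinary Mendelian expectation holds. The visible fraction is p = t × d, where transmission, t, is 0.5 and the detectable share of carriers, d, should now be close to one. You expect half to be green, which is what you see. The mothers are wild type, so none of the signal comes from fluorophore deposited in the egg.

1. Put stage-matched wild-type blastocysts on the microscope and use them to set the background. Keep the same exposure for all embryos, and limit illumination and time outside the incubator.

2. Score healthy embryos as green or dark, focusing through each one. Leave out degenerating embryos, whose autofluorescence can confuse the call.

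3. Move the two groups into separate labelled drops, then look at each drop once more to catch pipetting mistakes.

4. Record the counts for each litter. Small litters will scatter around one half, so judge the ratio from the running total.

5. Plate the embryos individually under identical conditions, recording green ones as heterozygous and dark ones as wild type.

6. Do your normal confirmation at harvest by genotyping a few outgrowths from each group. If you stain for OCT4, expect protein in both groups, because the carriers have an intact maternal allele.

There is no reason to delay plating or add an imaging time course. Today's embryos can go straight into their outgrowth wells.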